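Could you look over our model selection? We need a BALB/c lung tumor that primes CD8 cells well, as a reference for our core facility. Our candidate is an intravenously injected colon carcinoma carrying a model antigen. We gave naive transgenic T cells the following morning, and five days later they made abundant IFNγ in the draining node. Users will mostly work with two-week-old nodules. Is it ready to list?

Not yet, because that response may be an injection artifact. Established melanoma lung nodules, even stable ones with tumor-free nodes, can activate naive CD8 cells yet yield few IFNγ producers. Findings vary across labs, so test your carcinoma directly.

Transfer on days 7 and 14, keeping day 1 as a positive control and including unchallenged mice. Read CD69 after 24 hours and peptide-restimulated IFNγ after five days in parallel animals. Check nodes for tumor by qPCR at transfer and harvest. List the model only if established nodules produce effectors.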